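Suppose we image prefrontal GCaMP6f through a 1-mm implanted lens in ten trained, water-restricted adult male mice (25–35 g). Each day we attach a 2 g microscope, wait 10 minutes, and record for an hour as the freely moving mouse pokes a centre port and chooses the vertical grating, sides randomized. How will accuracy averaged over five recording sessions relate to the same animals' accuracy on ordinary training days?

The main thing that changes on recording days is the load on the head. Two grams is about 6–8% of these animals' body weight, which adult mice generally carry well. Weight and cable drag could slow turning and reduce the number of trials, but lowering accuracy would require them to disrupt seeing the grating or choosing the port. That is unlikely in a practised task, and randomized sides keep a slight turning bias from favouring either grating.

Attachment could also unsettle the mice. Ten minutes is reasonable recovery from brief awake handling, and any lingering effect should touch only the early trials of an hour's session. Anaesthesia would deserve a longer wait, but you haven't described any. Blue excitation light could distract them if it leaked, but it is directed into the brain, and a seated microscope should spill little compared with the display. The lens and GCaMP are present on both kinds of day, provided you compare with training after surgical recovery.

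I would expect five-session accuracy to be about the same as on ordinary training days, roughly within a few percentage points, with the same water schedule. The mice may be slightly slower, especially in the first session, while choosing just as well.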